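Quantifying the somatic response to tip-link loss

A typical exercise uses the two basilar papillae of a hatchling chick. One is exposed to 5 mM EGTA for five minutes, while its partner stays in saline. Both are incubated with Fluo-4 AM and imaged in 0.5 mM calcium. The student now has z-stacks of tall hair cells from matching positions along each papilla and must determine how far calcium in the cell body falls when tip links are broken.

Confine the measurement to the basal half of the cell. Reslice the stack along the cell's long axis and draw a box from the middle of the soma to just within the basal pole. Intensity profiles from several cells in each papilla will show whether apical puncta extend into this region. If they do, start the box lower in both groups.

The reason lies beneath the cuticular plate, where abundant mitochondria and vesicles appear to sequester dye. This fluorescence survives tip-link loss, and loading for only 15 minutes at room temperature lessens it without removing it. When a fraction f of the control signal is trapped, a cytosolic ratio r is observed as f + (1 − f)r. Thus, if half is trapped, a 50% decline appears to be 25%.

Use unsaturated images, reject extruding cells and those with splayed bundles, and score bundles separately. Divide each box's mean intensity by the control average. Expect basal fluorescence to fall by about half, remembering that this is an uncalibrated ratio and does not give a calcium concentration.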